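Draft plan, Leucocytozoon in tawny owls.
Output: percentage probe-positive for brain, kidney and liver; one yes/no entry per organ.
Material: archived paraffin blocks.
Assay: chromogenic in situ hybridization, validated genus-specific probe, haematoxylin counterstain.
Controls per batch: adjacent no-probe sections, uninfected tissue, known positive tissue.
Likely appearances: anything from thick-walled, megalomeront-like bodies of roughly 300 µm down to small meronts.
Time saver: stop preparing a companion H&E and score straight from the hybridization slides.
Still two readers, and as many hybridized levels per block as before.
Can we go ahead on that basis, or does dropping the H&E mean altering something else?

A thick-walled body of 300 µm and a small meront are very different targets, so I want to know whether losing the H&E costs more at one end of that range than the other. Small meronts are easily overlooked among host nuclei, and it is the chromogen that makes them conspicuous. They lose nothing. Large bodies may stain unevenly, because target RNA can vary with maturity and preservation, and a thick wall could hinder access. One might be obvious on H&E and still give little signal.

That would matter if the output were the prevalence of tissue stages by any means of detection. But the entry is whether an organ is probe-positive. A body without signal would not earn a yes even with an H&E beside it, and something that large should remain visible in the haematoxylin counterstain anyway. Similarly, signal could come from blood stages within vessels as well as from meronts, but the plan makes no claim about which stage is responsible.

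The organs also differ in background. Liver and kidney can carry pigment or endogenous enzyme activity that brain largely lacks, and either could imitate chromogen. The adjacent no-probe sections show this in the very tissue being scored, more directly than H&E would. Nonspecific probe binding is addressed by the validation and the uninfected tissue, and a failed batch by the known positive.

Archived blocks will vary in fixation and age, so some may have lost RNA. That is an existing limit on sensitivity, which an H&E could neither measure nor repair. Parasites are also patchy within an organ, so examining less tissue would worry me, but the number of hybridized levels is unchanged. The same area contributes to each result, with two readers still judging faint signals.

I can find no part of the yes/no score that depends on the companion slide. Go ahead, drop the H&E and score from the hybridization slides, leaving the rest of the plan as it is.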